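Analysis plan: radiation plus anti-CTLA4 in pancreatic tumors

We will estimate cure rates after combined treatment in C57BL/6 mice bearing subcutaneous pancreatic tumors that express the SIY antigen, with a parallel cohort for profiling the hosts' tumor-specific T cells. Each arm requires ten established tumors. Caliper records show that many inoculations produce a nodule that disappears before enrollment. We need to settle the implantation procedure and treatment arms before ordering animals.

Early CD8 responses can reject even larger inocula, so mice will receive one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation. Treatment will start around three weeks, after confirmed blood recovery, when abundant CD8 infiltrates bearing exhaustion markers are expected.

Briefly blocking the implantation response can prevent later cures by this combination, although starting three weeks after anti-CD8 is untested. We will therefore treat undepleted controls identically, report their cure rate separately and stain both groups' tumor-specific CD8 cells for the residency marker CD103. Failure confined to depleted mice would implicate the implantation procedure.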